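This method is for rebuilding a crystal structure in which a whole protein molecule has one-third occupancy and overlaps its symmetry mate. In the measured cell, that molecule has about a third of the normal density, superimposed on its mate's, which can make building slow and error-prone. With data near 1.6 Å and an ordered copy of the same protein, rebuild it in a temporary tripled cell, where the work can be considerably easier.

The supercell model places the overlapping alternatives at different sites, and REFMAC5 fills the unmeasured reflections with values calculated from that model. This separates the densities but adds no experimental information, since two-thirds of the map terms come from the model. Correct parts can fit unusually well. Unbuilt parts can look much less clear than usual yet still be buildable, and wrong residues can remain easy to recognize.

First exclude twinning, incorrect symmetry and missed superlattice reflections. One way to proceed is then as follows.

1. Triple an axis that allows clash-free packing, say a, keeping the space group if its operators still apply. Copy the ordered chain by one and two original a translations, and include the overlapping chain once, all at full occupancy.

2. Reindex the data as (3h, k, l), which lowers completeness to one-third. Generate free-R flags for every reflection, measured or not, to trigger the fill-in. Preserve existing assignments.

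3. In each round, correct the overlapping chain and one ordered chain, regenerate the translated copies, and refine with noncrystallographic symmetry restraints. Validate geometry and rotamers extensively. The difference map still repeats with the original cell, so assign each peak to a copy by chemistry and contacts.

4. Collapse the model into the measured cell, deleting the duplicates. Keep the ordered chain at full occupancy and set the overlapping chain and its solvent to 0.33. Refine once against the original data, check R-free and difference density, and deposit this model.

For other occupancies, lower resolution or a molecule with no ordered counterpart, check a supercell matched to the occupancy before committing to a full rebuild. In a confidently placed part of the overlapping chain, omit a few residues, mis-set a few rotamers, and rebuild by both routes with the same free set, comparing recovery, R-free and difference density in the true cell. Stay in the measured cell if the supercell hides errors or saves no work.

Ordinary building remains right for molecules that do not overlap. For an overlapping one-third-occupancy molecule with high-resolution data and an ordered copy, default to building in the tripled cell and judging the result in the measured one.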